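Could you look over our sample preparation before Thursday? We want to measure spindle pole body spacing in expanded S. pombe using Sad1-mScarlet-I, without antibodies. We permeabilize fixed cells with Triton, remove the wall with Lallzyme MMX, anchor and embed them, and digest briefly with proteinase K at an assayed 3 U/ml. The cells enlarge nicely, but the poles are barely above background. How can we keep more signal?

Dim poles arise as detergent, proteases and polymerization radicals each take a share of the fluorescence. Recover some by skipping Triton before wall removal and polymerizing with 0.05% fresh glutathione. Although Lallzyme contains a weak protease, do not add an inhibitor. At your 3 U/ml of proteinase K, that activity seems to help loosen the cell interior, and cells deprived of it can swell unevenly or stay small. This mechanism is inferred, so verify in your revised gels that both cells and nuclei become roughly five times wider.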